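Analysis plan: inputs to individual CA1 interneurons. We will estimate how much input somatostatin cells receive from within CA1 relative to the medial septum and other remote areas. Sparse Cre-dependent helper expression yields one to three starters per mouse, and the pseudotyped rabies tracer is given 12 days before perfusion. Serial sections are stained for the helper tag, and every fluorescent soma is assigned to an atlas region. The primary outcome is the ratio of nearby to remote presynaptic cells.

Some tag-negative cells around an injection are infected directly, because helpers leak a little TVA even without Cre. They can rival a lone starter's local inputs in number, whereas remote areas stay clean. A raw ratio would therefore favour CA1.

We will add several no-Cre mice with identical virus lots, doses, coordinates and sampling, also perfused at 12 days because labelling builds with time. We will verify that they have no remote labelling and compare their local spread with that of the traced mice.

With L denoting non-starter CA1 cells, D remote cells and B control CA1 cells, the primary estimate will be (mean L − mean B)/mean D. An approximate interval will come from resampling animals in both groups, without log transformation.

Each mouse will then be reassessed as (L − Bmax)/D, where Bmax is the largest control count. Mice with L at or below Bmax will remain included, with local labelling marked as indistinguishable from background. We will tabulate raw, control and corrected figures, and claim a local excess only if it withstands this harsher subtraction.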